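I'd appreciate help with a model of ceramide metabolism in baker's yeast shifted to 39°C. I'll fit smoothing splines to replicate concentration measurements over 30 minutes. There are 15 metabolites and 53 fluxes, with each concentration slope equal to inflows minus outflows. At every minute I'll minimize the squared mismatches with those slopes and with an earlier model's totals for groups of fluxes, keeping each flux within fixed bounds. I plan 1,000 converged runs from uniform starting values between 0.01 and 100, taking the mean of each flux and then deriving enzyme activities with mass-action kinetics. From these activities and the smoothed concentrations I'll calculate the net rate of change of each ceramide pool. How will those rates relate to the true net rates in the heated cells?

They should approximate the true net rates about as well as your spline slopes do, apart from any compromise that the bounds and earlier flux totals force on the fit.

With 53 fluxes and only 15 balances, you will get many different solutions, and one might wonder whether their mean still fits. Here it does. The slopes and group totals are linear in the fluxes, so the squared mismatch is convex, and fixed bounds define a convex region. Every converged run reaches the same minimum, and the average of those runs is also a minimum. The runs differ only in combinations of fluxes that cancel in the balances, leaving each pool's net rate unchanged.

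Deriving activities from the mean fluxes and multiplying back by the same concentration terms simply returns those fluxes. Your calculated rates will therefore be the fitted slopes, and you can report them as estimates of net ceramide accumulation or loss. Their agreement with the splines is built in, so it doesn't validate the individual enzyme activities.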